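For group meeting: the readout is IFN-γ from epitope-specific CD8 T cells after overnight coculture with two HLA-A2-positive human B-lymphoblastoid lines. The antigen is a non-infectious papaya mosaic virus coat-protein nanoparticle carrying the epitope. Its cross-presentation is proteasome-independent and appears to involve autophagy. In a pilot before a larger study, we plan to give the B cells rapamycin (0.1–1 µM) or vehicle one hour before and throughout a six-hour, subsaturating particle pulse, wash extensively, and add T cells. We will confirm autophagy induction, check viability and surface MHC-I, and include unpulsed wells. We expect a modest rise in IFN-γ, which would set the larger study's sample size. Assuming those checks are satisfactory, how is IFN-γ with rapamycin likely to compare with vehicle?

The case for a rise is plausible, since a subsaturating pulse leaves room for better processing to show. However, autophagy can be required without being limiting, so induction need not produce much more epitope. Toxicity, altered surface MHC-I and background IFN-γ are covered by the proposed checks.

The design also assumes that washing confines rapamycin's action to the B cells. Rapamycin is lipophilic and binds tightly to abundant intracellular FKBP12, so washing clears the medium while leaving a cellular reservoir that can leak out overnight. For illustration, 100,000 B cells occupy about 0.1 µL. If they retain 10 µM drug after concentrating it for seven hours, releasing a tenth into 200 µL gives 0.5 nM, which is within the range that inhibits mTORC1. The T cells will also be in direct contact with the source.

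Such exposure could reduce IFN-γ output, although established effector cells' cytokine production is less sensitive than their proliferation. Even partial suppression could outweigh the modest gain expected. None of the checks would detect it, because autophagy, viability and MHC-I could all look satisfactory, and unpulsed wells have almost no response to suppress. Both lines would share the problem, and the larger study would be sized on a mixture of opposing effects.

I would therefore expect IFN-γ with rapamycin to be lower than or similar to vehicle, even if cross-presentation improves, though the balance remains unmeasured. Before using this pilot to set a sample size, I would add one carryover control, in which washed, unpulsed B cells treated with rapamycin or vehicle are mixed with untreated, particle-pulsed B cells and T cells. Suppression by the rapamycin-treated bystanders would mean that the main comparison cannot supply the effect size.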